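Dear student,

A test that is seldom wrong can still be wrong about most of its discoveries, if there is little to discover.

Ecologists surveying pikas accept calls, droppings and hay piles as evidence of residence. Now and then, stale sign looks fresh, or a neighbor's call seems to come from inside the plot. Across visits and kinds of sign, empty plots fill up on paper. Unambiguous records help to estimate the error.

Malaria researchers may call a gene essential when they cannot disrupt it. But some attempts fail for technical reasons, however often they are repeated. In a family of mostly dispensable genes, those failures can outnumber the real requirements.

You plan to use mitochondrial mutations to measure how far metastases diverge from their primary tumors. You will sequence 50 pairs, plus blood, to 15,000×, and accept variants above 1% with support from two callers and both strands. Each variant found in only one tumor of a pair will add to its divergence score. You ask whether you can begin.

Your score rewards every mismatch, across thousands of places where there is usually none, so scattered errors will accumulate as change. Unmutated positions are your empty plots. Your second caller resembles a repeated knockout attempt, since it inherits the flaw in the original material. An error that crosses 1% in only one sample becomes a private mutation, and close relatives will seem to have drifted apart.

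At 1–5% heteroplasmy, artifacts marked by excess T>G can survive every filter you list. Before scoring, make calls above 5% your anchor, as the ecologists do with their surest records. Compare their spectrum with the 1–2%, 2–3% and 3–5% bins, looking for more T>G and weaker strand bias. Unless every added bin matches, score only variants exceeding 5% in at least one tumor, and leave the others unresolved.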